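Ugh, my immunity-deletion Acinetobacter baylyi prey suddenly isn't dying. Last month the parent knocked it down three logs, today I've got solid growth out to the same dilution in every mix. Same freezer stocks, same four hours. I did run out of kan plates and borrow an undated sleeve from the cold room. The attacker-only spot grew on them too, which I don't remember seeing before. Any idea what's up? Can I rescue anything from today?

It's almost certainly the borrowed plates. Your attacker shouldn't grow on kanamycin, so they probably have too little, none, or a different antibiotic. You're seeing attackers in every mix, which would hide perfectly normal killing.

To confirm, streak attacker and prey on both a borrowed plate and fresh kan at your usual concentration (typically 25 to 50 µg/mL). If the attacker grows only on the borrowed one, bin the sleeve. If it grows on both, suspect prey contamination or a picked-up marker, since A. baylyi is naturally competent. Restreak from the freezer and use a colony you've checked is sensitive.

If you kept the recovered suspensions or dilutions in the fridge, replate them on fresh kan as soon as you can. A three-log difference should still show, though I'd treat it as qualitative because counts can drift in storage. Otherwise, replica plate today's spots onto fresh kan to see roughly how far down the series the prey persists. Leftover competition spots will have run well past four hours, so they won't be comparable.

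For numbers you can report, start overnights and repeat. Add the kanamycin once the agar has cooled to about 55°C, date the sleeve, and keep including that attacker-only spot, since it's what caught this.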